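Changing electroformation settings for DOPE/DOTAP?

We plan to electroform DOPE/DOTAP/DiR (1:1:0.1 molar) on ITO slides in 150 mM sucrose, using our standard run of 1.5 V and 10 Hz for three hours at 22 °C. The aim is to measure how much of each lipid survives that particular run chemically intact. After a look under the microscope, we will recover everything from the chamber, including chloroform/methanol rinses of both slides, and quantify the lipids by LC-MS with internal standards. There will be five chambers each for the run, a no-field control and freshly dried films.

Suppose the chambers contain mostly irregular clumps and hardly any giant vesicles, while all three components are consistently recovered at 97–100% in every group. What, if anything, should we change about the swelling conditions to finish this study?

Clumps would not be surprising with this mixture. DOPE favors nonlamellar structures, and a heavily charged film carrying that much dye may swell poorly under a standard run. But your question is how much lipid survives that run chemically, and once everything is dissolved in solvent, the LC-MS cannot tell whether a molecule came from a vesicle, a clump or the slide.

What matters is whether damaged lipid could be counted as intact. Oxidation of the oleoyl chains, ester hydrolysis and cleavage of DiR all change the mass, so they would remove signal from the parent peaks. An isomer that coelutes could slip through, but these mild conditions give little reason to expect much of that. Sucrose could alter extraction or ionization, which your internal standards should correct for. It would also be quite a coincidence for such an effect to cancel real losses of three different compounds and bring each into line with the fresh films.

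Selective sampling would be a serious problem if you collected only the suspension, since damaged material might stay on the ITO. You are rinsing both slides, though, and 97 to 100% recovery leaves almost nothing unaccounted for. Lipid inside a clump may well be sheltered from the electrode surface, but if your run makes clumps, that shelter is part of the treatment you set out to measure. It just means the result applies to this mixture under these settings. Changing the voltage, temperature or solution to get prettier vesicles would give you the survival figure for a different run.

The one thing that could mimic the whole result is a field that never reached the chamber. A bad contact would give few vesicles and recoveries identical to the no-field control. That is unlikely five times over on a working setup, and reading the voltage across the slides during the run covers it.

So I would change nothing about the swelling conditions, and I am confident of that. Report that all three components were recovered at 97 to 100%, with no loss detectable against the controls, and that the product was mostly aggregates.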